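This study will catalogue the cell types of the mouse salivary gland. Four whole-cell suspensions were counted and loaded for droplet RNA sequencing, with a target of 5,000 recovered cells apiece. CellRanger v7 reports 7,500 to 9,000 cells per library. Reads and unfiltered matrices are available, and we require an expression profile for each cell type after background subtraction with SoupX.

Cell calls will be settled first, because surplus, nearly empty barcodes can raise SoupX's contamination estimate severalfold and cause overcorrection. Libraries whose log-UMI histograms show a separate low peak will be rerun with `--force-cells=6000`, about 20% above target. We will increase this cap if the peak disappears, since its remnant shows that the cutoff reaches past the good cells. Barcodes below each library's trough will then be removed, unless provisional clustering reveals markers of their own. SoupX will receive the reclustered cells and complete raw matrix, and its estimate must be stable at neighbouring caps.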